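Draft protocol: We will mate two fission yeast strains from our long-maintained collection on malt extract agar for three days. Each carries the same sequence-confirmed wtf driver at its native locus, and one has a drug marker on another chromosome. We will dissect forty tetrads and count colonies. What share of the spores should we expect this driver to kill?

Comments: One might fear that the marker disrupts the antidote's expression, but it lies on a different chromosome.

The less obvious issue is that old stocks are being taken at face value, although they can acquire functions that distort an assay. Among wtf genes, conversion of a paralog can create a second antidote, which rescues spores lacking the driver and so conceals killing.

Your strains could well have one. To change the answer, though, it needs unprotected spores to rescue. Since both parents carry the driver, every spore inherits its antidote already. Expect essentially no killing by this gene, with or without a suppressor, and proceed as drafted.

1. Mate the strains and allow three days for sporulation.
2. Dissect forty tetrads onto rich medium.
3. Count colonies, and record the viability as your baseline for a cross homozygous for the driver.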